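A virologist might assume that RNA surviving digestion in a vesicle pellet lies inside vesicles. Yet virus particles sediment alongside them and protect RNA too. A cleanup can thus succeed against ordinary contamination while sparing one companion, whose contents are then assigned to the target.

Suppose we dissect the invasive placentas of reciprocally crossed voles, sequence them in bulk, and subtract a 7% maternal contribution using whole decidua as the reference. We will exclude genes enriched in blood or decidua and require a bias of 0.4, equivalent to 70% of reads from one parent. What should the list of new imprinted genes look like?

Here too, neighbours are harvested together, and whatever escapes cleanup is credited to the target. Subtraction stands in for digestion, and maternal cells adjoining trophoblast for the virus. Their protection, probably, is being too diluted in the reference to register.

Consider a biallelic gene ninefold richer in those cells than in the sample, but unenriched in whole decidua. Its bias is 0.07 × 9 = 0.63. Subtracting 0.07 leaves 0.56, which passes in reciprocal crosses.

We should therefore suspect a list skewed towards maternal calls, as in mice. Passing the filters establishes neither purity nor trophoblast bias. Map each new maternal candidate in situ, and accept it only if cultured trophoblast or verified fetal cells favour the maternal allele.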